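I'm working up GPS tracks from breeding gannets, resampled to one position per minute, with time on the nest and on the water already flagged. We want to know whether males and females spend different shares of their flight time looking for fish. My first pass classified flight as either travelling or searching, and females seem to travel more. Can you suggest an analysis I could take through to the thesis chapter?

Your females might simply search in wider loops. With only one search state, those loops can end up in transit, and the shortfall varies too much among birds for one adjustment to repair it.

Hold your flagged intervals as known states. Pool the birds and fit hidden Markov models with two and then three flight states, using gamma steps and zero-mean wrapped Cauchy turns. Give each about 25 plausible random starts. Separate fits for each bird would make the states harder to compare.

In the larger model, name the states focused search, broad search and transit as steps lengthen and straighten. Now put the decoded maps side by side, which is the decisive check. Accept three states if winding flight moves out of transit, leaving fast, directed legs. Stay with two if the extra labels form no sensible pattern. BIC tends to reward extra states, so treat it as advisory. Also see whether birds usually reach and leave focused search by way of broad search.

Finally, tabulate focused, broad and total search per bird and repeat the sex comparison. Broad search may include slow travel, so write "putative foraging" unless cameras or accelerometers confirm feeding.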